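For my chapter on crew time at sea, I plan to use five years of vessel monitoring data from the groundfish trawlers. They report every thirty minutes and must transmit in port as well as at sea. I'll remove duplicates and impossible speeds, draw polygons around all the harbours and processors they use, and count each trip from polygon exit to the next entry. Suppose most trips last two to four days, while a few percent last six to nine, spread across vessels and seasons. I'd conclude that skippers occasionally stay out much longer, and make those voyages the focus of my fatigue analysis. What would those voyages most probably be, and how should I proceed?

What does your method actually measure? It measures the time between recorded positions inside polygons. That equals a trip only if every port call leaves such a position. Six to nine days is about the length of two ordinary trips plus a turnaround, which makes me suspicious.

Could a landing fit between two reports? That seems unlikely, because unloading a trawler usually takes hours. Could a harbour be missing? You cover all those in use, and an omission should cluster among particular vessels. Could it be weather or distant grounds? Some of it could, but I would expect more clustering by season or boat.

Does the duty to transmit in port settle the matter? No, because a rule does not guarantee a complete record. Units can lose power at the dock. Buildings and steep shores can block the signal, and messages can be lost. If the silence covers the stay inside the polygon, your algorithm never sees an entry. It joins two trips into one.

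Would your cleaning catch that? It would not. A gap creates no duplicate, and the implied speed across it is low. Occasional dropouts would also be scattered across vessels and seasons, as these voyages are. The error matters because you would count possible rest ashore as continuous time at sea.

My best reading is that most of these voyages are two trips merged across an unrecorded port call. I think that is more likely than not, though some may be real. Before building the chapter on them, check each for reporting gaps, especially where the track approaches port and then resumes outbound. Then match it to landing records or logbooks, and split it wherever a port landing falls inside. Use only the voyages confirmed as continuous for the fatigue analysis.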